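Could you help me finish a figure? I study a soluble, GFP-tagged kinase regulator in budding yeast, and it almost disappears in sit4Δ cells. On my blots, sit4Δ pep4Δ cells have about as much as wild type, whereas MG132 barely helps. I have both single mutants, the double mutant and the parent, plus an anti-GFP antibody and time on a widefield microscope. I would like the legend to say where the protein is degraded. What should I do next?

First, see where the rescued protein sits. Stain all four strains with CMAC and quantify luminal and cytoplasmic GFP separately, cell by cell, in independent cultures. A direct substrate should pile up inside the double mutant's vacuoles. Your blot cannot show this, and PEP4 deletion can restore a protein that shows no sign of entering them. Altered nutrient signaling is a possible, unproven reason.

Next, examine the 27 kDa region. GFP survives vacuolar digestion, so delivery should give sit4Δ cells a fluorescent lumen and a free GFP band. Free GFP divided by the sum of free GFP and intact fusion should exceed the wild-type value and drop without Pep4. Include a tagged, endocytosed transporter as a positive control.

Then run extracts with and without phosphatase. Reduced phosphorylation after PEP4 deletion would suggest that the degradation trigger has changed.

Finally, verify MG132 on a known proteasome substrate and chase the double mutant with cycloheximide. Compare untreated levels too, since cycloheximide activates TORC1.

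Write "vacuolar degradation" if you see luminal accumulation and Pep4-dependent GFP release. For cytoplasmic rescue, write "loss depends on vacuolar protease function, possibly indirectly."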